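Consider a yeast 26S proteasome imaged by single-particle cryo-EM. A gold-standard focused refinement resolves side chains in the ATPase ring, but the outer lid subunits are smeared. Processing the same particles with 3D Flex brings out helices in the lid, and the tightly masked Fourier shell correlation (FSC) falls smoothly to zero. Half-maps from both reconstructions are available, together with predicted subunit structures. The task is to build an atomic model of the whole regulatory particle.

A model refined straight into the flexible map could end up fitting noise. Both half-maps share one deformation model, which may make their noise agree. If that noise lies mostly in solvent, a tight mask hides it.

Calculate the FSC from unfiltered half-maps for both reconstructions, first unmasked and then with the same tight mask. Follow the unmasked curves to Nyquist. They should drop and stay near zero. A plateau, bump or rise found only in the flexible reconstruction suggests overfitting, so distrust detail at or finer than its onset.

In that event, use the flexible map only for the lid, provided its local resolution is clearly coarser than the onset. Low-pass filter to that local resolution or slightly coarser, and fit the predicted subunits with distance restraints, leaving side chains uninterpreted. Refine the complete model against the focused map with reference restraints, and calculate the model-map FSC there.

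If the unmasked curve is clean and the density improves, you can refine against the flexible map to its local resolution, although a clean curve cannot prove it unbiased.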